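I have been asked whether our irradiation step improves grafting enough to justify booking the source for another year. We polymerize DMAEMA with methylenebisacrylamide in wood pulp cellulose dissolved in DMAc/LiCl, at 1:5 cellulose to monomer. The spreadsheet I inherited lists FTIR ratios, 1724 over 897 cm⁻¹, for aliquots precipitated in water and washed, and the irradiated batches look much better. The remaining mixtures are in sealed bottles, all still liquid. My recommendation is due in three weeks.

What would we be paying for? The ester band also counts crosslinked PDMAEMA particles, which water locks inside the cellulose and washing cannot dissolve. They could supply nine-tenths of the signal or more. If irradiation makes extra particles, its benefit is exaggerated, and no fixed correction will rescue the spreadsheet.

Fortunately, particles of roughly 30 µm will spin out of those bottles. I will keep an untouched aliquot of each batch, dilute another fivefold with DMAc containing 6.6 wt% LiCl, spin for 10 minutes at 1,450 × g, and filter the supernatant through a 10–16 µm frit. Only then does it go into excess water. Precipitates, pellets and untouched aliquots all get five days of soaking, with fresh water every second day, and vacuum drying to constant mass.

My recommendation will rest on the soluble fractions' 1724/897 ratios, with pellet masses listed alongside. I must check the pellets at 897 cm⁻¹, since lost cellulose could skew the comparison. Even a surviving gain will not prove bonding.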